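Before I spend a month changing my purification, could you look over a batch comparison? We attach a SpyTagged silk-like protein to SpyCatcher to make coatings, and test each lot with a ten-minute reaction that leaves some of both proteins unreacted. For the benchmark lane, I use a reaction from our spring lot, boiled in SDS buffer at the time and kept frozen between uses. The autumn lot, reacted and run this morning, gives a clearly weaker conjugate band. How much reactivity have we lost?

You may not have lost any. Your benchmark has had months, and several thaws, in which to gain conjugate. SpyCatcher can apparently resume coupling after boiling in SDS, perhaps by refolding, so that lane sets only an upper bound on the spring lot's ten-minute performance.

Leave the purification alone until you have compared fresh reactions.

1. Set up a gel, then react retained spring protein and autumn protein in replicate with the same SpyCatcher stock.
2. At ten minutes, add SDS buffer, heat at 95 °C for five minutes, and run immediately.
3. For each lot, calculate 1 − U/U0, where U is the unshifted tagged band and U0 is an equal load of that lot without SpyCatcher.

If no spring protein remains, make this morning's result your new baseline. Do not scale the old value down, because the evidence is sparse and supports no correction factor. To see whether your storage matters, split an incomplete reaction, run half immediately, and run the rest after the same freezing and thawing. For future gels, use unreacted tagged protein as the standing reference.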